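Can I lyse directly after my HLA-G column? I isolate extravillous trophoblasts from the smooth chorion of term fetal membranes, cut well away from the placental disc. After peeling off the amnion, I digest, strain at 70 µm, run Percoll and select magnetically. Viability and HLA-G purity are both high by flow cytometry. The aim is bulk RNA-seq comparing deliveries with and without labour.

Yes, wash the cells and go ahead. The time to worry about an otherwise good HLA-G eluate is when it comes from digested first-trimester villi. Their syncytial covering breaks into multinucleated, weakly HLA-G-positive fragments that accompany the extravillous cells and inflate hormone transcripts. Those preparations need microscopic inspection and separation by size before lysis.

You are starting from smooth chorion taken far from the disc. Its villi regressed long before term, and its trophoblast layer consists of mononucleated cells without a syncytial covering. The source of those fragments is missing, so hand-picking or fine filtration would only lose cells and delay lysis.

Pellet the eluate at 300 × g for 5 minutes at 4°C, rinse with 1 mL cold PBS, pellet again and lyse promptly. Keep handling times alike in both delivery groups. In the sequencing data, confirm HLA-G expression and make the usual checks of VIM, CD68 and HBB for stromal, macrophage and erythroid carryover.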